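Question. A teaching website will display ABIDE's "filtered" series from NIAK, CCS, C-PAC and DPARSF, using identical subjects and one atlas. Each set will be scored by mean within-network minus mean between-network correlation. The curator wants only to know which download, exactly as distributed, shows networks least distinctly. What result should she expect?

Model answer. Differences between participants cannot decide the ranking, because every set contains the same people.

The plan does resemble comparisons that go wrong by trusting another group's processing labels. A step that is named but absent misleads us when we assign a gap to some other step. Indeed, NIAK's "filtered" series equal its unfiltered ones, while the other three are band-passed, so anyone explaining the gap would need to compare variants, inspect spectra and match the filtering.

The curator, however, is ranking the files as distributed. Any blurring from the missing filter is a real property of what visitors will see, and cannot make her ranking wrong. She should score the four downloads as they stand and compare them within subjects. She should expect NIAK to come last, with a contrast fairly close to zero.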